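In Fusarium, the loxP scar left in a short intron after cassette excision can substantially impair gene function, even with the donor, branch point and acceptor preserved. Assuming that intact splice signals guarantee recovery is therefore unsafe. A scar just upstream of the start codon can be nearly harmless, and the full cassette switches the gene off from either position. Results differ between labs, however, so check recovery for your own gene.

Insert the cassette just upstream of the start codon, taking 7 bp as a starting distance. Expect excision to largely restore the phenotype. With a loxP-flanked HSVtk-nptII cassette, select on 30 mg/L G418, confirm integration and phenotype loss, and single-spore purify twice.

For a workable excision, PEG-transform 100 µL of protoplasts (10^8/mL) with about 5000 units of Cre in place of DNA, alongside a no-Cre control. Plate 600 µL of the finished mixture (about 6 mL in total) in 15 mL of regeneration medium, and after 2 hours overlay with 15 mL containing 123 µg/L 5-fluoro-2'-deoxyuridine (FdU). After 4 to 7 days, transfer colonies to minimal medium with 12.3 µg/L FdU. Up to about half fail to grow there, and most survivors have excised correctly. Identify them with a three-primer PCR that separates the wild-type, disrupted and excised alleles.

Cre leaves one 34 bp loxP site containing two inverted repeats. One possible explanation for poor recovery is that these fold near the branch point and hinder splicing. The added length could also be responsible, and the upstream site keeps the intron intact either way.

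To check recovery, grow equal plugs of confirmed excisants beside the wild type and disrupted parent, comparing both onset and intensity of the phenotype. If recovery falls short, try another site or scarless replacement.

The comparison between sites rests on colour judged by eye for the pigment gene PKS12 in Fusarium graminearum PH-1, with a 46 bp intron, on minimal agar at 20°C. Other genes, fungi, positions and growth conditions, longer introns and the reverse loxP orientation are untested, so treat a scar there as a possible partial loss of function.

By default, put the cassette just upstream of the start codon rather than in a short intron, and confirm recovery beside the wild type.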